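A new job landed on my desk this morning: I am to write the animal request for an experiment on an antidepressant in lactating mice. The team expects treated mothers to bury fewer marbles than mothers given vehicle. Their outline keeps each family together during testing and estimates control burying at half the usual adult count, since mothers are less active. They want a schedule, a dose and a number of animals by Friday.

Halving the usual count gives about five marbles out of 20, but I should expect nearer one from C57BL/6J dams with pups, whichever cage I use. Both groups would sit near zero, and a null result would tell me nothing. The litters have to come out.

I will test on day 10 with litters of six, keeping the pups warm in another room. Each dam gets 30 minutes alone on 5 cm of sawdust, then 20 minutes with 20 marbles. I will count those at least two-thirds covered.

The evidence is narrow, so I need an untreated pilot with and without pups. The gap between those means approximates the largest drop I can expect. For 80% power, I need about 16 × (SD / expected difference)² dams per group.

The dose must also come from mothers, because repeated low-dose citalopram can erase that gap while doing nothing in nulliparous mice. Finally, I will compare treated and vehicle dams for sedation and call the outcome burying during pup separation.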